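Dear student,

PCR across a splice site is meant to reveal which versions of a transcript a cell contains. Yet strands from long and short products can pair up during the reaction, leaving a loop. These hybrids can run high on a gel, probably because the loop drags, and look like new versions.

Likewise, heating two amino esters with base to link them through a sulfamide can deliver several stereoisomers from pure ingredients, probably by reversibly removing protons. Their masses are identical, so a correct mass gives false comfort. Each procedure enlarges the set of forms you find. Now consider your project.

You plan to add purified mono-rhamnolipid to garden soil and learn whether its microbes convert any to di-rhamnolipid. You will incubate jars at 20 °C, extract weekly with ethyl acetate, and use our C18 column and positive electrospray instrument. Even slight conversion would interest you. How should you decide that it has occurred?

Your evidence, too, must pass through conditions able to change it. The ion source corresponds to the thermal cycler or heated flask, and your added compound to their starting materials. You could credit microbes with the instrument's chemistry. One difference helps: your column comes before the suspect step, so anything made there keeps its precursor's retention time.

Mono-rhamnolipids can yield di-rhamnolipid ions in electrospray, probably by capturing liberated rhamnose. Treat a weak heavier signal exactly beneath your substrate peak as a suspected artifact, and don't assume that the substrate ion is its fragment. First inject the pure substrate at the concentration expected in your extracts. Confirm that the gradient resolves both standards. Then accept conversion only if a separate, earlier peak matches the di-rhamnolipid standard and grows relative to time zero and sterile soil.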